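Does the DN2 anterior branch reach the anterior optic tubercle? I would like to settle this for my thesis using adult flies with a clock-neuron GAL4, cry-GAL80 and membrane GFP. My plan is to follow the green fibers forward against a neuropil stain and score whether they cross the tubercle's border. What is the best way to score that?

You could report an endpoint that DN2s never reach. With at least one clock driver, cry-GAL80 leaves s-LNvs and DN1as labeled too. In such mixed labeling the branch appears to enter the tubercle, whereas it stops short with narrower drivers and in electron microscopy. The reason for that discrepancy is unsettled.

Counterstain for PER and PDF, and consider every group in the parent driver a possible source until you see it unlabeled. If extras remain, keep your tracing provisional. Score the endpoint in R43D03-AD; VT003234 split-GAL4 with 20xUAS-6xGFP before putting it in your thesis.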